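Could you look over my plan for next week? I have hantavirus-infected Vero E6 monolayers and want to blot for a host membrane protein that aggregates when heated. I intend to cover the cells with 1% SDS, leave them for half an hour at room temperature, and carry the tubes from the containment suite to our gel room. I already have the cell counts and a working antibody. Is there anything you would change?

Yes, change the detergent. Expect those cells to remain infectious in unheated 1% SDS, even though it rapidly inactivates free virus. Neither harshness nor cell-free performance predicts what happens on cells. Start with 0.5% NP-40 for 30 minutes, which is milder yet can leave no detectable virus.

The evidence is thin, so test your complete buffer on your heaviest infected monolayers. Remove the detergent, culture the remainder for at least 7–9 days, and run an immunostained plaque assay. Move samples only with every replicate negative, saline-treated and virus-spiked controls positive, and biosafety approval.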